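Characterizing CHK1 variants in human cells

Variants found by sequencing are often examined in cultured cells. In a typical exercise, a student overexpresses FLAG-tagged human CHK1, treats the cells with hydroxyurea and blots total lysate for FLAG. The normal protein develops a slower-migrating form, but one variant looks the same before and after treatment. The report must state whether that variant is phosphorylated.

Immunoprecipitate the variant from treated and untreated cells, then blot for human phospho-S345 and FLAG before reporting a negative. A small phosphorylated fraction can escape a lysate blot even when the normal protein visibly shifts. Fission yeast work uses about 10 mg of extract, but establish the input for human cells yourself. Any reproducible induced phospho-specific band counts as positive. Report "no detectable S345 phosphorylation" only if it is absent, recovery matches a responding wild type, and S345A and vector controls give no phospho-signal.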